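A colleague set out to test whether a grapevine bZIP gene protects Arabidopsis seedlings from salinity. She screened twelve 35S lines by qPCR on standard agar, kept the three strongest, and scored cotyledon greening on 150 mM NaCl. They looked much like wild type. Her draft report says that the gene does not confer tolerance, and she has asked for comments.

Keeping the strongest lines on standard agar is most people's first move, but salt can lower a 35S-driven transcript enough to hide protection. How often is unknown, so she should measure it.

She should harvest all twelve lines and wild type during the greening window, with and without 150 mM NaCl, in biological triplicate. With salt-stable references, ΔCt is transgene Ct minus mean reference Ct. She should retest the lines with the smallest ΔCt on salt and report retention, 2^−(ΔCt salted − ΔCt unsalted). If expression collapses across lines, her verdict should read "inconclusive."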